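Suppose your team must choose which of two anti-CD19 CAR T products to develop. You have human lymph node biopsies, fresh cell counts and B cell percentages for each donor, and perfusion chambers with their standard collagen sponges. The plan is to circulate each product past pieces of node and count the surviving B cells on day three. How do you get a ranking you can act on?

Your ranking rests on B cells disappearing, so ask how else they might disappear. Between sponges, lymphocytes wash away and survive poorly, which can obscure any difference between products.

So change the mount first. Set four 3 mm cubes in 300 µL of 0.5% agarose, applied at 40 °C, with no sponges. Perfuse with 10 mL of medium, moving 3 mL back and forth at 1 mL/min. After a day, add one CFSE-labeled T cell per tissue B cell, giving a matched chamber untransduced cells. Harvest two days later.

You may object that the pores are too small. Yet CAR T cells do get in, by a route we don't know, and deplete B cells. Expect them to be a couple of percent of cells at best.

Confirm entry in sections, then calculate killing as one minus the ratio of live B cells in treated and control tissue. Keep those readouts separate, because more entry need not mean more killing. The evidence is slim, so pilot this across donors, and don't treat your ranking as a forecast for patients.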